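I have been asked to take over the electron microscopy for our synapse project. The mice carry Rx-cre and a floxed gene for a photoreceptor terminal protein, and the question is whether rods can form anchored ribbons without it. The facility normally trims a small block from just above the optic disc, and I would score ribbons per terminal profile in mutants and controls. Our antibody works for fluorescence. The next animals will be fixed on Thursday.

A block samples a tiny patch, so its position matters more than how many terminals I score. Rx-cre can remove a gene throughout nasal retina while sparing patches elsewhere. A dorsal block could contain plenty of normal rods, and I cannot read genotype from a micrograph. If the defect is cell-autonomous and half the rods recombined, I would see about half the true effect.

First, I will mark the dorsal pole while each eye is still in place and put left and right eyes in separate vials. Without both pieces of information I cannot find the nasal side.

Second, I need a deletion map before anyone trims. The nasal preference is a qualitative observation from one colony, and ours could differ. I will stain oriented wholemounts from spare littermates for the protein, adding a Cre reporter if we have one. Absence of protein will decide the sampling site, however the terminals look.

Third, assuming the map agrees, I will cut a nasotemporal strip through the disc and embed its nasal and temporal pieces separately. Control blocks must come from the same side and distance from the disc. Nasal ribbon scores will be the primary result, with temporal scores listed beside them.

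Fourth, each animal's other eye will become a wholemount. I will count immunolabelled ribbons in one central and one peripheral field per quadrant, distinguishing rod from cone terminals so that neither hides a change in the other. That gives an independent check on the microscopy. Mean density times retinal area gives a total, but I will keep the quadrant values because that total includes mosaic tissue and indirect damage could occur anywhere.

Finally, I will co-stain for our protein, after confirming that adult control rods express it. Ribbon-bearing terminals that contain it escaped deletion. Only those lacking it would suggest that ribbons can persist without it.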